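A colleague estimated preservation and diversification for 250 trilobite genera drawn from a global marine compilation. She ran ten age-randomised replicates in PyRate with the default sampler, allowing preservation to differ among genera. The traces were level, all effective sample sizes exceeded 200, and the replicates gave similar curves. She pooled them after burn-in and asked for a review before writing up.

The analysis can stand. Level traces deserve particular suspicion when Gamma heterogeneity (-mG) is combined with Gibbs sampling on very large datasets, because replicates can then stall at quite different preservation rates. She used the default sampler, which is Metropolis-Hastings, so that concern does not apply, and her replicates support convergence. Removing -mG would sacrifice realistic variation among trilobites for no benefit. She should keep the model and report the pooled estimates with their credible intervals, as she planned.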